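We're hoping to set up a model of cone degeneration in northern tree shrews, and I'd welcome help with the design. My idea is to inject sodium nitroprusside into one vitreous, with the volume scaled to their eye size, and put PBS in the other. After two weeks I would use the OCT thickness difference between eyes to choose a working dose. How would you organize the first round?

Your control eye shares an animal with a nitroprusside eye. In active-season 13-lined ground squirrels, 30 μL of 1.2–1.5 mM damages about half of PBS-injected fellow eyes. That may or may not carry over to tree shrews or smaller volumes, but if it does, a strong dose could look weak.

Measure each eye against its own preinjection OCT at several registered sites, and randomize some shrews to vehicle only. Then pilot a damaging dose, leaving half the fellow eyes uninjected and giving the others a matching volume of PBS from a dedicated syringe. Rescan both sides on days 1 and 14.

Provided treated eyes degenerate in both groups, let the fellow eyes guide you. If uninjected ones are damaged, retain separate controls. If only injected ones are, suspect the second injection and retain separate controls while validating uninjected eyes. If all are spared, use fellow eyes provisionally with continued baseline checks, because a small pilot can miss an intermittent effect.

For this round, choose the dose by thinning from baseline relative to the vehicle-only shrews.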